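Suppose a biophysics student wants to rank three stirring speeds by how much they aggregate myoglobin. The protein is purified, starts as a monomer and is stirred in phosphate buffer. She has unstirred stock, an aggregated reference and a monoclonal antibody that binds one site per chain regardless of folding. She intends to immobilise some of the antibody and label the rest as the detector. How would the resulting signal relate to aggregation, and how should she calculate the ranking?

The usual approach is to put one antibody on both sides and read the signal as aggregate. Its flaw is that it can count anything with two accessible copies of the epitope. In plasma assays of normally oligomeric p53, controls can read almost as high as patients with this design. Native oligomers may be responsible, or anti-mouse antibodies may link the reagents. To see whether either could matter here, follow how the signal forms.

1. Let a particle carry n accessible epitopes. Capture occupies at least one, leaving at most n − 1 for detection.
2. A myoglobin monomer has n = 1. It can be captured, but offers the detector nothing.
3. Within the linear range, and at fixed total protein, the signal is therefore S = B + Σ k(n)c(n), summed over n ≥ 2. Here B is the blank, c(n) is the concentration of each kind of particle, and k(n) is its response per unit concentration.
4. Native myoglobin is monomeric, so it adds no term to that sum. Phosphate buffer supplies no bridging antibodies. Specific signal above B thus comes from chains that have joined together.
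5. Any aggregates already in the stock contribute to its reading, S₀. The change due to stirring is ΔS = S − S₀, in which B cancels.

To apply this, she should dilute the aggregated reference to confirm that the reagents work and locate the linear range. She should then measure blanks, unstirred stock and replicate stirred samples, keeping total protein equal across stock and samples. Because k(n) varies with particle size and shape, ΔS is a relative index of aggregation and does not give a mass.

Her design is sound for this material. She should use it as planned and rank the speeds by ΔS.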